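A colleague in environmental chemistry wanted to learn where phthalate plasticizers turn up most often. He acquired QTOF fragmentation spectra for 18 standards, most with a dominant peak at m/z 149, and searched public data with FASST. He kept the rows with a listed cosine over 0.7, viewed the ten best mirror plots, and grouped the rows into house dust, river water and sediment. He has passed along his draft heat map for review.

That shared m/z 149 peak could carry a match almost alone once FASST has simplified a spectrum. The heat map may therefore consist largely of poor matches, which the ten best plots would never reveal.

He should download the original scan behind every row and rescore it unfiltered. With peaks paired one-to-one within 0.02 Da, he sums the paired intensity products and divides by √(Σa² × Σb²), taken over all intensities in both spectra. He should redraw the map using only rows still exceeding 0.7 with three or more matched ions, reviewing sparser spectra by hand.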